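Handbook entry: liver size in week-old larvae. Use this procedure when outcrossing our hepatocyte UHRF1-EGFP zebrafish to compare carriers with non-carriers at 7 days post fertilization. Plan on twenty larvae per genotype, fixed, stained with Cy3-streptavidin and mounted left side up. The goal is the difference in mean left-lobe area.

The age matters: by day 7, carriers alone can lose liver staining, probably because their hepatocytes become less specialised.

1. Stain both genotypes together on days 5 and 7. Count and keep unstained larvae, since exclusion could eliminate the carriers.
2. Trace carriers by EGFP, which stays visible, and non-carriers by Cy3. The labels give comparable areas on day 5.
3. Compare both with differential interference contrast outlines, because EGFP may later omit altered tissue.
4. Report each group's label. If neither fits the anatomy, use anatomical areas throughout.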